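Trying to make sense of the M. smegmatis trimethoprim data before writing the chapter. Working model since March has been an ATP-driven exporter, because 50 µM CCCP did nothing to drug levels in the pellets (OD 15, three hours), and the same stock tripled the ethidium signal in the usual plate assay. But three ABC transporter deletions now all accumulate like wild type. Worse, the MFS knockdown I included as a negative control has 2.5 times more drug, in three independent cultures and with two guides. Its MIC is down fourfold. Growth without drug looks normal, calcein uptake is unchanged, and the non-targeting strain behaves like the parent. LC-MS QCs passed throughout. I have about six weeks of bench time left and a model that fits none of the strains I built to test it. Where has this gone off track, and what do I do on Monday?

Your strains are probably right, and the MFS transporter is your best candidate for a proton-driven trimethoprim exporter. Two guides, higher accumulation and a lower MIC, with normal growth and calcein uptake, outweigh one negative inhibitor experiment.

The weak link is the CCCP result. A dose that raises ethidium can leave another drug unchanged even when a proton-driven pump is involved. Your ethidium assay presumably ran far below OD 15. CCCP partitions into membranes, so a dense suspension gets much less per cell, and three hours gives time to recover. Those cells may also have been so short of oxygen that the untreated control was barely exporting. Substrates may differ in sensitivity to the proton gradient too, though that is uncertain. None of this implies an ATP-driven pump, so report only that CCCP had no detectable effect.

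On Monday, run wild type at OD 0.5 and OD 15 with solvent, 25, 50 and 100 µM CCCP. Use the plate assay buffer without albumin, pretreat for ten minutes, and sample about 5, 15 and 30 minutes after adding trimethoprim, collecting equal biomass. Check ethidium or DiOC2(3) and viable counts in parallel aliquots. A response only in dilute cells would explain March. If cells depolarise but drug stays flat, remember that trimethoprim is a weak base, so collapsing the pH gradient can also change its uptake. Repeat with the knockdown, where any CCCP effect should shrink.

Order the complementation oligos that day too, because cloning is your slow step. Put a guide-resistant copy on a vector compatible with your CRISPRi integration, and check for an operon, since both guides could silence downstream genes. Rescue of accumulation and MIC settles that. If it fails, check expression and test the neighbours. Build a predicted transport-inactive version alongside, which should fail to lower accumulation at similar expression.

Also compare trimethoprim in depleted and undepleted cells, both live and fixed (4% paraformaldehyde, one hour). Fixation stops pumping but preserves gross envelope defects, so a gap only in live cells supports efflux, while a gap in both suggests permeability. Validate with ethidium and a known cell wall mutant, whose excess should survive fixation.

Spend weeks one and two on CCCP, fixation, cloning and RT-qPCR, weeks three and four on rescue and an efflux time course from preloaded cells, and keep two for repeats. Stop the ABC work and report those deletions as useful negatives. Even if CCCP stays ambiguous, complementation gives you a chapter showing that this transporter limits trimethoprim accumulation.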